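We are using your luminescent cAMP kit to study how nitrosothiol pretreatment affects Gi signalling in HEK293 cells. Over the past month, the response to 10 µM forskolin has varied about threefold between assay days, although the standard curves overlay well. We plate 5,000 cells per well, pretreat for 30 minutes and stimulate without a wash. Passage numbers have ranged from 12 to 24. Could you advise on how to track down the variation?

The most likely source is the number or condition of the cells on each day. Your overlaying standard curves indicate that the detection reagents and reader are consistent, so please start with your existing forskolin wells that received no nitrosothiol. If these vary too, look at the cells and stimulation. If only pretreated wells vary, look at the nitrosothiol. Compare interpolated cAMP concentrations, and check that they lie within the useful part of the curve, since small signal changes near either end produce large errors.

For the cells, plot the response against passage and confluence at harvest. We suggest using a window of about five passages, harvesting at 70 to 80% confluence and fixing the time from plating to assay. HEK293 cells detach easily, so check the wells after any medium change and measure cell number in parallel wells. A mycoplasma test is also worthwhile.

Next, consider the stimulation. Use single-use forskolin aliquots, matched DMSO and fixed timing and temperature. If you include a phosphodiesterase inhibitor, typically 0.5 mM IBMX, make sure it is fully dissolved.

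Nitrosothiol stocks can differ in strength between days, so prepare them fresh, protect them from light and check their absorbance near 335 nm. Without a wash, the compound also carries into stimulation and detection. Spiking cAMP standards with it at the carried-over concentration will reveal interference that your usual curve would miss.

To separate these causes quickly, run early and late passage cells on one plate at 2,500, 5,000 and 10,000 cells per well, with old and fresh forskolin, with and without pretreatment. Add a forskolin concentration series from 0.1 to 100 µM, as 10 µM may sit on the steep part of the curve.

If the variation persists, a single bank of frozen, assay-ready cells is usually the best remedy. Express Gi inhibition relative to forskolin alone within each pretreatment on the same plate, and report the nitrosothiol's effect on forskolin separately.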